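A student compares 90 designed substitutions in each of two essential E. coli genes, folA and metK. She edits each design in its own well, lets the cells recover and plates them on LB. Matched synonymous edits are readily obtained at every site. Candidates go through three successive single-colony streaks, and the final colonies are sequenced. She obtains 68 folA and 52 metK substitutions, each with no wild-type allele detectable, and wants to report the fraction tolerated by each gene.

Question 1. When does detecting a variant of an essential gene overstate its tolerance?

This happens when cells are sampled soon after editing. Defective mutants can linger, probably on leftover enzyme, for a time that differs between genes. Freshly recovered pools therefore need further growth, initially about 15 generations, until losses level off in every library.

Question 2. Could such lingering cells account for any of her variants?

They could not, because she sequenced after three successive single-colony streaks. Forming a colony from one cell takes upwards of 20 generations, so any enzyme made before editing was diluted away long ago. Each isolate has shown sustained growth with its mutant allele, and further passaging would add nothing to that call.

Question 3. What should she report?

She should simply divide the number recovered by the number designed. This gives 68/90, or about 76%, for folA and 52/90, or about 58%, for metK. The synonymous controls indicate that the sites were editable. These fractions describe colony formation on LB among the designs tested, and may include mutants that grow slowly.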